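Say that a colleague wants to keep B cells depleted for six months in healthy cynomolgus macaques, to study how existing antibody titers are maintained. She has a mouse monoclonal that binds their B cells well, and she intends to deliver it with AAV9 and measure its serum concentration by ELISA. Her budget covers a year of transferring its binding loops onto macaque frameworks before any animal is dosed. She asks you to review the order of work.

**1. Must the framework grafting come first?**

No. Anti-drug antibodies (ADA) can abolish vectored expression, but mouse variable domains do not always provoke that outcome. Grafting is also no guarantee, since even macaque-derived antibodies can elicit ADA. She could spend a year on a change that she doesn't need.

**2. What should she test instead, and in which animals?**

She should fuse the unchanged variable domains to tagged macaque IgG1 constant regions with the LS substitutions, and include three miR-142 target sites in the 3′ untranslated region. Evidence for lasting depletion comes from a small NK subset in SIV-infected rhesus, so her abundant target and healthy animals need their own pilot. She should inject two or three healthy, AAV9-seronegative cynomolgus macaques intramuscularly with 3 × 10^12 genome copies/kg, then follow serum antibody, ADA, B cell counts and tag staining through week 13.

**3. Which result would justify the grafting budget?**

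Antibody collapsing as ADA rises would justify trying grafting, another clone or immunosuppression. An ADA rise alone would not. If antibody plateaus and B cells stay absent, she should proceed with the simple chimera.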